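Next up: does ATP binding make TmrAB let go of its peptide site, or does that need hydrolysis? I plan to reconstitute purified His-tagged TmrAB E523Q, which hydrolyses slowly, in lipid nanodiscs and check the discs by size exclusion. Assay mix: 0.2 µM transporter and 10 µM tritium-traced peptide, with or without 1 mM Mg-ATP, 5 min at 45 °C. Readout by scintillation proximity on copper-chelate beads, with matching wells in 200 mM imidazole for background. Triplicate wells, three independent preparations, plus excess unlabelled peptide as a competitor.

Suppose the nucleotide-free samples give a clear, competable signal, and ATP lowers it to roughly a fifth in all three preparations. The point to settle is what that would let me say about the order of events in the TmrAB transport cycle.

If I ended up wrong despite clean controls, the likeliest hidden step would be hydrolysis, since E523Q is slow rather than dead and neither imidazole nor cold peptide reports on it. For hydrolysis to cause an 80% loss of binding, though, about four fifths of the transporters would have to hydrolyse ATP before the reading. That needs a half-time of roughly two minutes or less in a five-minute incubation. Removing the catalytic glutamate should instead leave most molecules waiting in an ATP-bound state. Provided I count promptly, a small hydrolysing minority can't explain so large a drop.

I also wonder whether ATP could lower the counts without emptying the peptide site. Scintillation proximity needs the discs to stay on the beads, and the imidazole wells wouldn't reveal ATP-induced detachment. But 1 mM ATP, largely complexed with magnesium, is a poor competitor against a polyhistidine tag on chelated copper. It is also colourless and shouldn't appreciably quench the light. Losing four fifths of the signal either way is implausible.

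Neither concern changes my reading. I could say that ATP binding is sufficient to switch TmrAB out of its peptide-binding state, so loss of the high-affinity site precedes hydrolysis. That fits ATP closing the nucleotide-binding domains and driving the inward-to-outward transition, with hydrolysis and product release resetting the transporter afterwards. The remaining fifth could be transporters that haven't switched or weak residual binding. Because nanodiscs have no enclosed compartment, I would describe this as loss of peptide binding, without claiming to have shown which side the peptide leaves from.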